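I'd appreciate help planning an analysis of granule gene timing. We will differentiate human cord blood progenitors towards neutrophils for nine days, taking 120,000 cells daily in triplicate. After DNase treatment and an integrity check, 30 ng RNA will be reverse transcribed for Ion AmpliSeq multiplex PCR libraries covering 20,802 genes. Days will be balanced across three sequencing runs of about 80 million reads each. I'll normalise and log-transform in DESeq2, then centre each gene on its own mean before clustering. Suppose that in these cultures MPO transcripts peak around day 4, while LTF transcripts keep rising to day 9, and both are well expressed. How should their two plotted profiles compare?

Let's write a gene's read count as its transcript abundance, times an amplification factor, times a library size factor. With 20,802 targets amplified together, we might worry that unequal primer efficiencies distort the picture. They can easily make one amplicon read several times higher than another. But each gene uses the same primers every day, so its factor is roughly constant. Taking logs makes that an additive offset, and centring on the gene's own mean removes it.

To change the shapes, we would need bias that varies with the day. Very abundant granule transcripts could begin to saturate their primers or crowd out other reads. With equal RNA input and limited cycling, we would expect at most some flattening of the highest values, which is unlikely to move a peak by five days. DESeq2's size factors also resist a few dominant transcripts, and roughly eight to nine million reads per library is ample for two well-expressed genes.

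So we should see two clearly different profiles. MPO climbs from below its mean to a positive peak around day 4, then declines. LTF starts below zero, crosses it later and is highest on day 9. They should fall into earlier and later clusters, matching primary granule expression preceding secondary granule expression. We can compare their timing and approximate fold changes, but because zero is each gene's own average, their relative heights and any crossing point don't tell us which transcript is more abundant.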